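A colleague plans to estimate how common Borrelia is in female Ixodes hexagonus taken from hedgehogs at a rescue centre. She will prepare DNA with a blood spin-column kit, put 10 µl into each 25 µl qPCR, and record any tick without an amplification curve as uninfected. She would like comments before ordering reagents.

Her negatives need testing. Extracts of female Ixodes ricinus from pets, even flat ones, can completely block this qPCR at that volume. Labs differ in their results, and hedgehog ticks are untested. She should add a modest, reliably detectable Borrelia spike to about 20 varied negatives at 10 µl and 2 µl, counting failures and delays against a spike-only control. If none appear, she keeps 10 µl with spot checks. If they persist at 2 µl, she tries further dilution and spikes again. If 2 µl clears them, she retests every negative at that volume.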